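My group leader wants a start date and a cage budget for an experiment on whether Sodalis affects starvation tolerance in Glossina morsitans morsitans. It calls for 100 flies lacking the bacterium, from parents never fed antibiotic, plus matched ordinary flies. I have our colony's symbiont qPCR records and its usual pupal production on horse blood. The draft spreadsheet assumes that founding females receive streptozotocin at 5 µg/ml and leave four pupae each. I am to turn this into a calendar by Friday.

Every date depends on those four pupae, and at 5 µg/ml I should expect one at most. Doses of 2.5–20 µg/ml damage the ovaries so that reproduction ends after a single cycle. Wigglesworthia remains at its usual density, so symbiont monitoring would not reveal that my forecast was at least four times too high.

I will rebuild the schedule around 0.5 µg/ml, supplied in all meals from emergence and throughout reproduction, which allows continued breeding and Sodalis-free progeny. Feeds will fall on alternate days, with mating at three to four days. No pupae will be thrown away, and each cycle's batch will be screened by qPCR and culture, with checks that Wigglesworthia and Wolbachia persist.

The regimen is known from just one colony, so Friday's calendar will be provisional. I will fix cage numbers after comparing larvae per surviving female with controls through the second cycle. The number of females to treat equals the cleared founders required divided by the measured cleared offspring per starting female. I must then allow a drug-free intercross and confirm that generation's clearance before any starvation assay begins.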